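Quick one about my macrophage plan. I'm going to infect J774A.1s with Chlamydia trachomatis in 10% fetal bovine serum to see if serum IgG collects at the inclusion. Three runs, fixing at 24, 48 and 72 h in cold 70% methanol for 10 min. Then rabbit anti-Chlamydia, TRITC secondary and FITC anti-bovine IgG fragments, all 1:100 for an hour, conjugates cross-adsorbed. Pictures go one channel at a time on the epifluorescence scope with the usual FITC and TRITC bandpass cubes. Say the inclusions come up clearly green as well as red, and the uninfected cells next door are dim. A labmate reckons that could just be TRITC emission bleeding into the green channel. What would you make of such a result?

I'd read that as bovine IgG collecting at the inclusion. Your labmate's explanation would need a fair amount of TRITC light to get through the FITC cube, and the spectra are against it. Blue light excites TRITC only weakly, and its emission peaks around 575 nm, with very little falling in a typical green window of roughly 515 to 550 nm. Troublesome bleed-through with this pair usually runs the other way, because FITC's long emission tail reaches into the red.

A long-pass green filter would let TRITC through, and an overwhelmingly bright red stain could leave a faint trace at long exposures. But you're using bandpass cubes one at a time, with ordinary staining conditions, and the signal is clearly green. Cross-adsorption also makes it unlikely that the FITC conjugate is binding your rabbit primary. A coverslip without the FITC conjugate would show your labmate how little leaks through, but I'd expect it to be essentially dark. The straightforward reading holds: serum IgG is accumulating at the inclusions.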